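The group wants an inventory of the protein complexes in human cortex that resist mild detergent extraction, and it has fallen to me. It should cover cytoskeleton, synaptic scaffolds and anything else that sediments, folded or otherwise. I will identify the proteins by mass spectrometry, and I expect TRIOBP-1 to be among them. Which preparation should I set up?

Most people would reach for NP-40, salt and dilute sarkosyl washes, and that suits this job. Such pellets can mislead when an actin-binding protein's presence is taken as evidence of aggregation. My inventory includes normal assemblies, so actin and its partners belong in it, and harsher washing would discard material I have been asked to identify.

I will use the standard mild preparation, treat every sample identically and list TRIOBP-1, if it appears, as a component of the insoluble fraction.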